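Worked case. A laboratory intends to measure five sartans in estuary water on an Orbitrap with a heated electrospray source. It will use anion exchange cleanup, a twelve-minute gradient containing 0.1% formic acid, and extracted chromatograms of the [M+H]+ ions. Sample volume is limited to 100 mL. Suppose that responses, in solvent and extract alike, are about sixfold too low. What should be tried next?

The method contains an ionization condition that has been assumed suitable without being compared with any other. Because additives affect ion yield unevenly across chemical classes, experience with other analytes gives little warning of how much a standard recipe can cost. Here the untested condition is formic acid. If it is limiting the response, the analyst could wrongly judge the Orbitrap unfit for the work.

There is specific reason for suspicion. On Agilent's Jet Stream source, substituting 1 mM ammonium fluoride raises the response of most sartans by about an order of magnitude, although negative-mode herbicide and perfluorinated acids alter by only 20–40%. The cause is unknown and the evidence covers one source design, so the gain on this instrument must be measured.

Choose a standard concentration that would remain linear after a rise of tenfold or more. Inject replicates under each additive, flushing thoroughly between and allowing for changed retention. For every sartan, divide the mean area in fluoride by that in formic acid. Ratios near ten would indicate that the effect transfers. Adopt fluoride if a dilution series in extract also shows that the required concentrations can now be quantified.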